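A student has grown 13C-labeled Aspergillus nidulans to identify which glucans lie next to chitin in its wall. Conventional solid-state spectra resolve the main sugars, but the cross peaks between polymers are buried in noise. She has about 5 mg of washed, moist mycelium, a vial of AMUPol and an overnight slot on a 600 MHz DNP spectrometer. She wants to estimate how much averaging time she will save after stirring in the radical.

An estimate based on published enhancements could be 900 times too optimistic, because stirred mycelium may gain nothing from the microwaves.

Polarization passes from the radical's electrons to nearby protons, then spreads only a limited distance before relaxing. Dense, partly hydrophobic walls probably keep the radical beyond that distance, however long stirring continues. Signal-to-noise grows as ε√t, where ε = I(on)/I(off), so the required time t scales as 1/ε². Raising ε from 1 to 30 therefore divides it by 900.

It follows that she should force contact. She should grind her mycelium for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), then pack about 3 mg into a sapphire rotor.

Since solvent can polarize independently, she must measure ε on the wall's 99–105 ppm cross-polarization peaks near 100 K. Roughly 30, with a 3–5 second buildup, indicates success, while enhancement confined to solvent calls for regrinding. Evidence covers only one species, so her own measurement should set the estimate.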